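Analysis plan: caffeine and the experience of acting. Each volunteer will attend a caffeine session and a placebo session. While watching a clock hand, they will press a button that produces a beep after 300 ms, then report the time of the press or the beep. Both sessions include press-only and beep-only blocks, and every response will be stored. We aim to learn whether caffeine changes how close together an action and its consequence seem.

The natural first analysis is a paired test of baseline-corrected means. We will treat it as descriptive, because caffeine might change how often people report the wrong event. Three percentage points more of such slips would move each mean about 9 ms inward without altering perception.

Our conclusions will rest on untrimmed trials, timed from the press and modeled by person and session. Baseline means and variances will fix normal densities fA for the press and fO for the beep, the latter offset by 300 ms. We will compare three accounts:

- The null uses those densities unchanged.
- The false-report mixture uses (1 − p)fA + p·fO for presses and the reverse for beeps, sharing p.
- Causal inference, with a free causal prior, draws the signals together according to their reliability and the probability that they are linked. We will fit both probability matching and model averaging.

We will maximize likelihoods, treat AIC differences under about 2.5 as ties, and check recovery by simulating our design. We will report p, counts of best fits, and the caffeine contrast with and without volunteers favoring false reports.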